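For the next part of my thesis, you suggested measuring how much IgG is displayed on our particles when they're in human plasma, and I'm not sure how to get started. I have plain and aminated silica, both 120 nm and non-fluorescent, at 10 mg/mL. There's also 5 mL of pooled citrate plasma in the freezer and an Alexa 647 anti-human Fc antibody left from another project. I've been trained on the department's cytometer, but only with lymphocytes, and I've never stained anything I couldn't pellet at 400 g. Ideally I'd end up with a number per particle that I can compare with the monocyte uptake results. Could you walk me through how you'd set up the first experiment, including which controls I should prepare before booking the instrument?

Stain in both buffer and 50% IgG-depleted plasma. Buffer alone can overstate accessible IgG tenfold or more, probably because washing removes loosely bound proteins that screen it.

Incubate 100 µg of each type per tube in 200 µL pre-spun plasma for an hour at 37 °C. Wash three times in PBS (16,000 g, 15 minutes), split, and stain for an hour with 1 to 50 µg/mL antibody in 1% IgG-free BSA or the depleted plasma. Your cytometer probably won't resolve single particles, so read many per event, unwashed, at a fixed concentration whose side scatter clears background (try 1 mg/mL).

Prepare unstained, BSA-coated, IgG-coated and isotype controls, plus particle-free plasma processed identically. Check residual free IgG, epitope retention (wash off depleted plasma, then stain) and optical interference (stain, wash, then add it).

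For counts, or if cytometry is too dim, wash and use a plate reader. Convert plateau fluorescence using antibody standards spiked with unstained particles, then divide by particle count, roughly 550 million per microgram, corrected for washing losses. This estimates antibodies bound per particle, a proxy for accessible IgG. For comparison with uptake, match the plasma percentage to your monocyte experiments.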